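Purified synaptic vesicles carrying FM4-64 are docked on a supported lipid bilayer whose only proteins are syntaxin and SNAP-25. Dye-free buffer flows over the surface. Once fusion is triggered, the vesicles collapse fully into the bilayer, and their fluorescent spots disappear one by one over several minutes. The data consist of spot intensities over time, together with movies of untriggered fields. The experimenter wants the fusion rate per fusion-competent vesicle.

Fit the fluorescence decay directly, and keep the buffer as it is. The justification follows from how the signal arises.

Suppose that labeled vesicles fuse at a rate k(true), and that each fusion removes a fraction f of a vesicle's dye. In a short interval dt, the releasable fluorescence F changes by dF = −f × k(true) × F × dt. The measured fractional loss is therefore k(observed) = −(dF/dt)/F = f × k(true).

In a living terminal, f can fall below one. FM4-64 leaves membranes slowly, flow carries off only dissolved dye, and endocytosis can reclaim the rest. If half returns, the apparent rate is roughly halved. There, one keeps a β-cyclodextrin scavenger such as Captisol flowing throughout stimulation. Reports on retention conflict, so one also verifies locally that the faster-dissociating FM2-10 destains no faster.

This bilayer, however, has no retrieval machinery, and the vesicles merge with it completely. Their dye diffuses out of the spot whether or not it enters the buffer. Thus f is effectively one, and k(observed) equals k(true). The ordinary analysis applies.

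1. Subtract the local background from each spot, and sum the intensities in every frame.
2. Inspect the untriggered fields for bleaching and other loss unrelated to fusion, and correct for any appreciable decline.
3. Subtract the final plateau, which represents vesicles that never fuse, and normalize to the value before triggering.
4. Divide the trace into windows that are short relative to the decay. For each, divide the loss per second by the fluorescence at its start.
5. If those values stay constant, fit F(t) = exp(−kt). Otherwise, report them by window.

The resulting k is the fusion rate per competent vesicle, and it needs no adjustment for retained dye.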